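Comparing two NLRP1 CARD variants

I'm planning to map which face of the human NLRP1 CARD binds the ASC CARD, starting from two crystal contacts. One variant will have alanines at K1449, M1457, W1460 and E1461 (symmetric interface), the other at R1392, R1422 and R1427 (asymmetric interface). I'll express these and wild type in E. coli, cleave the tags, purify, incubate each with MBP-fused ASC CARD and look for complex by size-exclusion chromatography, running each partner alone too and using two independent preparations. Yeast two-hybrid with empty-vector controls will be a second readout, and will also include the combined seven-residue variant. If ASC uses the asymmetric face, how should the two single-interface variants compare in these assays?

Suppose we finish with a convincing loss of binding and still name the wrong face. How could that happen? The first candidate is misfolding, which would remove binding in both assays while the empty-vector controls looked fine. But these residues were chosen from crystal contacts, so they are largely exposed, and alanine is well tolerated in helices. Replacing three surface arginines is unlikely to unravel the domain. Losing methionine and tryptophan could cost more stability, but retained binding by that variant would itself show that it folds. We also run each protein alone, where serious unfolding would usually appear as poor recovery, aggregation or altered elution. A circular dichroism melt would cover subtler damage. The seven-residue variant is the least secure, since we see it only in yeast, but our comparison doesn't rest on it.

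The second candidate is indirect loss. CARDs use asymmetric contacts to assemble with themselves, so the arginine changes could weaken an NLRP1 oligomer that recruits ASC. That is plausible, and comparing wild type and variants alone on the column will help reveal it. It limits how firmly we can argue backwards from lost binding to direct contact, but it doesn't change the prediction if ASC really uses that face. A wild-type complex too weak to survive the column would be a visible failure, so it wouldn't mislead us.

If ASC uses the asymmetric face, we therefore expect R1392A/R1422A/R1427A to lose most or all binding, eluting separately from MBP-ASC CARD and giving a two-hybrid signal near background. K1449A/M1457A/W1460A/E1461A should behave much like wild type, co-eluting with ASC in an earlier peak and remaining positive in yeast. The combined variant should resemble the arginine variant.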